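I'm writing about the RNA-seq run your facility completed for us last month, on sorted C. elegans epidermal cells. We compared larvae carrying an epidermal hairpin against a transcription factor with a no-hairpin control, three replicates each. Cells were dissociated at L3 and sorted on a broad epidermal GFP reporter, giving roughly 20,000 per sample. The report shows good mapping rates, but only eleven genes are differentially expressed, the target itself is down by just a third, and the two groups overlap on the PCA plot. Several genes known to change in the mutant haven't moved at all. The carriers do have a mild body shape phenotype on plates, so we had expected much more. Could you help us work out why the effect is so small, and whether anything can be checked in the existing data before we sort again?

My best bet is that silenced cells were diluted by unsilenced ones. Sorting on broad GFP also collects cells that lack the array or don't express its promoter. If your promoter is hypodermal, the seam cells may keep their target RNA, because hairpin silencing need not spread to them despite systemic RNAi. The large hyp7 syncytium survives dissociation poorly, so a hypodermal knockdown can be badly underrepresented among seam and other small cells.

First, though, inspect coverage across the target. Hairpin transcripts can be counted as target reads and hide good knockdown, so recount using only exons outside the hairpin. Then compare seam and hyp7 markers to see what was collected, and check transgene reads in each replicate.

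Staging is the next suspect, because many epidermal genes oscillate with the molt. If these drive the PCA, estimate sample ages with RAPToR and include age as a covariate. Also test the known mutant targets as a set, since a shared small shift would support dilution.

The knockdown may also simply be weak, which would fit the mild phenotype. Check this in intact carriers by smFISH or with a tagged target before sorting again. Score seam and hyp7 separately, since spread varies between constructs and labs.

If silencing is strong, integrate the array, sort on a second color driven by the hairpin's promoter, and use four or more tightly staged replicates with a control hairpin. For hyp7, sort nuclei instead. If it is weak, try another fragment or an epidermal auxin-inducible degron.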